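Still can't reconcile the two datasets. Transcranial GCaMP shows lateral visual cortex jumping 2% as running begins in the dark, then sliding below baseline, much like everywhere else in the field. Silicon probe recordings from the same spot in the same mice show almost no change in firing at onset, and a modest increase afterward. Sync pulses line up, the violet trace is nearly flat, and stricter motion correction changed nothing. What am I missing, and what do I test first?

My best bet is a blood volume artifact. Through the skull, running can produce that jump and slide even with plain GFP, possibly because overlying vessels narrow, brightening the whole field, before dilation dims it. Flat violet doesn't exclude this, because 405 nm samples blood differently.

Test first by imaging GFP mice running in the dark, with the same prep, speeds and processing. The same waveform would confirm an artifact, and only what clearly exceeds it should count as calcium. Meanwhile, interleave 530 nm reflectance in your current mice. If it shows the same jump and slide, regress it out per pixel and compare with spiking again, checking that this also flattens the GFP traces. Replacing the skull with glass may remove most of the jump, but not the slide.

If GFP and reflectance are both flat, the signal probably comes from superficial dendrites and axons, which dominate widefield images but contribute little to sorted spikes. Check your shallowest channels' multiunit activity, then try two-photon imaging of layer 1 or soma-targeted GCaMP.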